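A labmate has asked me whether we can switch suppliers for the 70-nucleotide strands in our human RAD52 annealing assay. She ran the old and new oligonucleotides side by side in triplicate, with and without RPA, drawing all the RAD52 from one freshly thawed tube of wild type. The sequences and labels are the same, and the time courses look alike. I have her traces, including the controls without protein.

Could the protein be distorting this comparison? That worry belongs to experiments that set one RAD52 preparation against another, especially wild type against a C-terminal deletion. Their shares of open and closed rings can differ unseen by SDS-PAGE, mass or CD, and closed rings can be about tenfold poorer at binding ssDNA and unstimulated by RPA. How widely this happens is unsettled. For such a job I would check each stock by cation exchange and electron microscopy, then assay like forms together.

Here, one tube supplied every reaction in the same session. Whatever rings it contained, both sets of strands met the same population. Separating the forms would add nothing to the purchasing decision.

I will therefore analyze the traces as usual. I will confirm that strand concentrations matched, correct for spontaneous annealing with her controls, and compare initial rates and final yields within each RPA condition. If the differences and their uncertainties fall within our normal assay variation, I will tell her to order from the new supplier.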